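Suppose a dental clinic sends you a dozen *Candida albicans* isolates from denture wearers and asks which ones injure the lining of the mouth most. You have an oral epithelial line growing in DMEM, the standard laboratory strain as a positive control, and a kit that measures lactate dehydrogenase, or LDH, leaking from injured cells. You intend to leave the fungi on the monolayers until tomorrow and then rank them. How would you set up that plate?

Most of you would reach for the DMEM. But think about what the fungus needs. It injures cells by making hyphae, which secrete candidalysin. Most vaginal isolates barely filament in serum-free DMEM, whereas the laboratory strain filaments unusually readily. So your control can look splendid while your isolates look falsely harmless. RPMI-1640 solves this for most vaginal isolates. We can't assume the same for the mouth, so try a few of yours in both media first.

For the RPMI wells, starve confluent cells of serum overnight in RPMI. Replace that with 100 microliters of RPMI lacking both serum and phenol red, and add another 100 microliters carrying one yeast per hundred epithelial cells. Handle the DMEM wells likewise. Please don't force hyphae with serum, because you will get clumps and background LDH.

After 24 hours at 37°C in 5% CO₂, look for hyphae, spin gently, and assay the supernatant. Subtract the uninfected reading from everything, then express each isolate as a percentage of the laboratory strain. Keep the medium in which uninfected cells stay healthy and the patients' isolates repeatedly rise above background.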